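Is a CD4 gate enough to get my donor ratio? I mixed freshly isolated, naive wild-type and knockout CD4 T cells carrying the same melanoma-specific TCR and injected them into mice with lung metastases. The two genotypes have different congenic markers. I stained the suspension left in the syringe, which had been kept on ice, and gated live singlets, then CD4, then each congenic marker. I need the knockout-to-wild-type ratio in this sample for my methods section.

**Best answer:** Yes, your gating is fine for this sample.

A CD4 gate becomes a problem when activated donor cells have spent days in tissue containing their antigen. Within a week in a tumour, many can be CD4-negative. Those cells tend to have more granzyme and less cytokine co-production, so excluding them distorts both the count and the functional profile.

Your sample came from the syringe. The cells were naive, stayed cold and never entered a recipient, so they have had none of the stimulation associated with that change.

Keep your live, singlet and CD4 gates, and divide the knockout event count by the wild-type event count. Report that as the input ratio, along with viability and CD4 purity. To get the dose of each genotype, multiply its fraction of all live cells by the number of live cells injected.

If you later harvest the lungs, identify those donors by congenic marker first and split them by CD4 afterwards. Today's ratio needs no correction.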